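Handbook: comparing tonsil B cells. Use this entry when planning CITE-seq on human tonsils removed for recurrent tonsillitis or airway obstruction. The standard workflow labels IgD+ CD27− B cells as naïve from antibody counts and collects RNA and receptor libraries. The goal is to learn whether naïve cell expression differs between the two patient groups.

Inspect the gated cells' receptors before comparing patients. In human blood CITE-seq, this gate can contain many memory-classified cells. Findings vary among labs, and fluorescence sorts seem much purer. In tonsil, treat it as a risk to test.

1. Confirm that IgD+ CD27+ cells are resolved, since the gate relies on that separation. These same markers cannot prove identity.
2. Record heavy-chain isotype and mutation load for a few donors per group, because isotype overlooks unswitched memory. Include memory fractions as positive controls, since light mutation alone is inconclusive.
3. Only if memory-like sequences are common, review staining and pilot non-linear CD20-low/mid, CD24-low/mid, CD21-mid gates. Their partial benefit is established only computationally, in blood.
4. Reassess purity and yield, because these gates sacrifice cells and can leave disease confounding in place.
5. Where contamination differs by group, quantify it per donor and run sensitivity analyses, because unequal mixtures can imitate intrinsic changes.

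Retain the standard gate whenever both groups' fractions are unswitched and nearly unmutated.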